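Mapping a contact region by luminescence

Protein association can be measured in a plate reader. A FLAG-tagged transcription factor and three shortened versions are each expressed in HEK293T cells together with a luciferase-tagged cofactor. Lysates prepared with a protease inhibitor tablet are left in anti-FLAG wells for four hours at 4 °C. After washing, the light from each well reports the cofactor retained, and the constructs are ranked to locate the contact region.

A dim well may mean that the shortened bait was destroyed during capture, because cold and ordinary tablets do not reliably stop the proteasome. Supplement all lysates and binding buffers, including controls, with fresh MG-132 at 20 µg/mL. Evidence for this dose is limited, so blot the tag in whole reactions before and after incubation, with inhibitor or DMSO alone. Rank constructs only when final signal divided by starting signal is near one. Divide retained light by input light, since constructs can alter cofactor abundance. If capturing through DNA instead, choose a site arrangement that supports recruitment.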